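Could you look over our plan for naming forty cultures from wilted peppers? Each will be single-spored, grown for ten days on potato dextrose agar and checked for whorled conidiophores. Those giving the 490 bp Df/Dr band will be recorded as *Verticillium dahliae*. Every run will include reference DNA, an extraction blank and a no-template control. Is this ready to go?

Most people would ask about carry-over contamination, but your blanks cover that. My concern is that one marker decides the name. A marker is known to be exclusive only among the things it was tested against, and anything else that carries it gets counted as the target. Immunologists meet this in the mouse tongue, where the standard macrophage marker CD64 also appears on certain dendritic cells, so one cell can be credited with another's work.

Your marker is the band, and your other population is *Gibellulopsis nigrescens*, which also lives on pepper and looks similar. Any error from it will inflate your *V. dahliae* count while every control behaves.

For reasons unknown, *G. nigrescens* often gives the same Df/Dr band, and *V. isaacii* and some *V. longisporum* can too. Treat positives as presumptive. Sequence ITS with ITS1/ITS4 from every culture you intend to name, and build a tree with authenticated references for all ten *Verticillium* species and *G. nigrescens*. Because one *V. longisporum* lineage has *V. dahliae*-type ITS, also run A1f/A1r with a positive control. Record *V. dahliae* when the sequence groups correctly and that test's 310 bp band is absent.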